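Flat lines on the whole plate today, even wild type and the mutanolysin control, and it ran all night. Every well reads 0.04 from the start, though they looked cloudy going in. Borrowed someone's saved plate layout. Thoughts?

My bet is that the borrowed layout read the wrong wells or the wrong wavelength. A value of 0.04 is about what an empty well or plain buffer gives, and cloudy cells should read well above that even with dead enzyme.

In order, I would check these:

1. The protocol may have read wells you didn't fill. Compare its selected wells and plate type with yours, and check that A1 was in the right corner. If it read the whole plate, look in the raw export for your data.
2. The wavelength may be wrong. Set absorbance to 600 nm and turn off any reference wavelength, since subtracting a nearby one cancels most turbidity.
3. The layout may treat your cell wells as blanks. Raw values would then be normal, and you can rescue the run by reassigning the wells.

The quickest test is a single read in a fresh protocol, with cell suspension in a few wells and buffer in others. Cells should give roughly 0.3 to 1.0. If they still read 0.04, measure the suspension in a cuvette or another reader to separate an instrument fault from too few cells.

Look at last night's plate before discarding it, because clear enzyme wells beside cloudy untreated ones mean the lysis worked. Rerun with fresh cells and watch the first few readings before leaving.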